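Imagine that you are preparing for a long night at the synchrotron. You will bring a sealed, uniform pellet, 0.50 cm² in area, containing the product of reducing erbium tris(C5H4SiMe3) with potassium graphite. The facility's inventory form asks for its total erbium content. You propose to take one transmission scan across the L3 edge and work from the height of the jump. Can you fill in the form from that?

An electron in 5d disturbs a lanthanide's 2p core far less than an electron in 4f does. That is why reducing this erbium compound moves its white line by an electronvolt at most, while reducing its thulium neighbour moves it by seven or eight. If you wanted to show that your reduction had worked, peak position could mislead you, and you would look for the loss of the precursor's low-energy shoulder in the second derivative.

But look at what the form asks for. It wants total erbium. Every erbium atom, divalent or trivalent, has the same filled 2p shell and contributes essentially the same jump in absorption. Derivatives would add nothing to that count.

So take the unnormalized absorbance, using natural logarithms. Extend the smooth backgrounds from either side to the edge, leaving the peak out of your fits, and measure the gap. Divide by erbium's tabulated L3 jump in cm² per gram, and you have grams per square centimetre. Multiply by 0.50 cm², and write that mass on the form.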